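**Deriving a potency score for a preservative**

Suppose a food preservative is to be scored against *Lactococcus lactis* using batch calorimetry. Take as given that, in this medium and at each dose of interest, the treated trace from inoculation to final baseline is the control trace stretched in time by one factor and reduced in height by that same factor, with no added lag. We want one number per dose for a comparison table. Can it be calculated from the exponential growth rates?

It can. An early rate is misleading when an inhibitor changes later metabolism disproportionately, as uranyl does in one *L. lactis* strain, or when changes in fitted maximal rate and apparent affinity cancel at the start. Here a single factor applies to the complete trace, which excludes both situations. The ordinary rate ratio recovers that factor, as follows.

1. Write the control's heat flow as Pc(t), and its cumulative heat as Hc(t). Let s be the treated culture's relative speed, between zero and one.
2. The stated relationship makes treated heat flow Pt(t) = s·Pc(s·t). The trace lasts 1/s times as long and stands s times as high.
3. Integrating from inoculation gives Ht(t) = Hc(s·t). Both cultures therefore pass through the same amounts of cumulative heat and finish with the same total.
4. At any equal cumulative heat, treated heat flow is s times control heat flow. Every peak keeps its position on that axis, and all peaks shrink in the same proportion.
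5. Early control growth is exponential, so Pc(t) = A·exp(rc·t), where A is the starting heat flow and rc is the growth rate. Substituting into step 2 gives Pt(t) = s·A·exp(s·rc·t).
6. The treated growth rate is thus rt = s·rc, and s = rt/rc. Knowing this ratio and the control trace, we can reconstruct the entire treated trace. Separate scores for later phases would repeat the same information.

In practice, subtract the cell-free blank and fit a straight line to the natural logarithm of heat flow against time during early exponential growth. Do this for each replicate, then divide the mean treated slope by the mean control slope. Enter 100·(1 − rt/rc) in the table as the percentage inhibition for each dose, with its uncertainty from the replicates.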